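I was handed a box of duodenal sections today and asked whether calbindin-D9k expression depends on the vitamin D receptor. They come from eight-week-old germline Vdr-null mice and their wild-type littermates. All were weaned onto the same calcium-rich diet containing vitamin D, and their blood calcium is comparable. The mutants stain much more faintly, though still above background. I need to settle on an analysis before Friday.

Could that faint signal be left from earlier induction? That happens when diet activates a target before its receptor is deleted, and it calls for withholding the ligand, deleting, then refeeding. But these are germline nulls. Their intestines never had functional receptor, so there is no earlier receptor-driven expression to linger.

I'll do the ordinary comparison: image with identical settings, score blind, subtract background and compare genotypes using one value per mouse. Once genotypes and antibody specificity are confirmed, I can report the remainder as expression that occurs without VDR on this diet.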